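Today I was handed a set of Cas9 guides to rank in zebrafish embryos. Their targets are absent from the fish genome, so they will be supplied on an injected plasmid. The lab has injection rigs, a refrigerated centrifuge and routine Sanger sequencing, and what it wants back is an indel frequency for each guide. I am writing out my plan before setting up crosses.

Isolating nuclei before extracting DNA is the step I must get right. Plasmid in the cytoplasm probably escapes editing, and in a whole-embryo lysate it can swamp the edited copies until active guides look useless. No amount of washing reaches it.

1. I will inject 10 pg of plasmid into the one-cell cytoplasm, then about 3 fmol of Cas9 ribonucleoprotein (RNP) into the yolk. That is twice the dose for ranking genomic guides. Injecting separately avoids cutting in the needle.
2. At 24 hours, I will dechorionate 20 embryos and wash them three times in 1 mL of 125 mM NaCl, 5 mM MgCl₂, 100 mM glycine and 20 mM HEPES, pH 7.6. Everything stays ice-cold until digestion, with spins at 4°C.
3. I will grind them with a micropestle in 20 µL of that buffer, spin at 10,000 × g for 8 minutes, and save the supernatant.
4. I will resuspend the pellet in 200 µL of buffer, underlay 200 µL of 1 M sucrose in PBS, and spin at 5,000 × g for 8 minutes. The pellet goes through this once more.
5. I will bring the nuclei to 400 µL with 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K. They get 2–3 hours at 55°C with occasional mixing, then 10 minutes at 95°C.
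6. I will amplify about 600 bp with backbone-specific primers, using 3 µL per 30 µL PCR, and analyze the traces with TIDE, since ICE can miss rare indels.

The supporting evidence is thin, so I will include a cloned endogenous target with a reliable guide. Its plasmid copy should be edited somewhat less than its genomic copy in the same nuclei. Editing of the genome alone would suggest cytoplasmic carryover or too little RNP, and the saved supernatant will show whether I achieved any enrichment. If every guide saturates, I will lower the dose. My report will give relative activities at equal doses.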